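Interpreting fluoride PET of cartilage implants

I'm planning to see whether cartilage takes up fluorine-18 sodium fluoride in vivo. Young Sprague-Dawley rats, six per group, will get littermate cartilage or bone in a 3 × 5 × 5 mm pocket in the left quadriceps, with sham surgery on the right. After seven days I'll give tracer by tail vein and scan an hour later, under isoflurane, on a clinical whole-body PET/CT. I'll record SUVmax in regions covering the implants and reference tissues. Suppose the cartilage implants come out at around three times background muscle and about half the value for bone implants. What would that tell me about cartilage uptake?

On its own, that result would not show that cartilage takes up fluoride. Signal spilling over from the femur could produce it even if the implant held no more tracer than muscle.

A clinical PET scanner has a resolution of roughly 4 to 7 mm, and a pocket in a young rat's quadriceps lies only a few millimetres from the femur. An hour after injection, growing bone can hold tens of times the fluoride concentration of muscle, with especially intense uptake at the growth plate near the knee. As a rough illustration, if the femur appears 30 times as bright as muscle, just 7% of that signal reaching your region would raise it to three times background. SUVmax makes this worse because it selects the hottest voxel, which may simply be the one nearest the femur.

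The comparison with bone implants doesn't resolve this. They would receive similar spillover, while their own signal would be underestimated because they are so small. Half the reading therefore doesn't mean half the uptake.

Your sham leg is the most useful comparison you already have. Use CT to place a mirrored region at the same distance from the right femur. If it also reads about three times distant muscle, you have no evidence of cartilage uptake. A consistent excess on the implant side would be suggestive, although a millimetre or two of difference in placement could shift the values considerably.

To settle it, remove the implants immediately after scanning, trim off adherent tissue, weigh them and measure their activity in a gamma counter alongside sham-site muscle. Autoradiography with a mineral stain would show whether any tracer is in unmineralised cartilage or in calcified patches. If you need the answer from live imaging, implant well away from bone and use a small-animal scanner.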